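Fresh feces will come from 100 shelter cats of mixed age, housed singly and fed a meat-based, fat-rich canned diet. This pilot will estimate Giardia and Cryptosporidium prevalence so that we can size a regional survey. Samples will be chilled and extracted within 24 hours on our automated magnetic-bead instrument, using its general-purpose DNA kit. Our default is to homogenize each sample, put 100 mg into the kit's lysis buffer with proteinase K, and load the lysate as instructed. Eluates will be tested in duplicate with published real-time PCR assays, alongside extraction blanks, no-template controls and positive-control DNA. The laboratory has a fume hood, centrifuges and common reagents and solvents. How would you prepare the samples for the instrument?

Chilling and extraction within a day should preserve the parasites, and the blanks cover contamination. The question is whether DNA inside a cyst or oocyst will reach the PCR.

It must first be in the aliquot. Homogenization helps, but 100 mg from a cat shedding 100 organisms per gram holds only about ten, and just part of the eluate is tested. There is little room for loss.

Next, the wall must open. Detergent and proteinase K do not reliably break these walls, especially those of Cryptosporidium, so DNA could leave with the waste inside intact organisms. Physical disruption is needed.

Released DNA must then bind to the beads. Given this diet, the feces may carry considerable lipid, which proteinase K will not digest and a general-purpose kit may not tolerate. Fat can foul or clump beads, impair washing and carry inhibitors into the eluate. Harder lysis would only emulsify it, and diluting the eluate cannot restore DNA that never bound. The proposed controls would all pass, since none contains feces, while the survey was sized on an underestimate.

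Fat is best removed while the parasites are intact and can be pelleted. Solvent partitioning can lose some in the fatty plug, but it also allows a larger starting sample. Formalin should be omitted because it damages DNA.

I would therefore suspend about 1 g of homogenized feces in saline, strain it, shake it with ethyl acetate in the hood and centrifuge. Discard the solvent, plug and supernatant, wash the pellet, and bead-beat up to 100 mg in lysis buffer. Digest with proteinase K and load the clarified lysate. As precautions, first confirm recovery from negative cat feces spiked with low numbers of intact cysts and oocysts, and include an internal amplification control for every sample.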